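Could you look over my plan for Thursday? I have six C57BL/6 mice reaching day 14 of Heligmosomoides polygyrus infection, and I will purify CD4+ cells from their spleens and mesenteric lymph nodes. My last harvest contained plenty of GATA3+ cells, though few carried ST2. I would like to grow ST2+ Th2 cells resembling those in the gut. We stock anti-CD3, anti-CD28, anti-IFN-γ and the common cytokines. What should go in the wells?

Give them just 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Seed total CD4+ cells at 0.5 million/mL in complete RPMI, use uncoated wells, and harvest after five days.

Leave anti-CD3/CD28 in the fridge. The infection has already primed these cells, so what they need now is a tissue signal. Those antibodies lower both the frequency and number of ST2+ cells, even with IL-33 present. You can also skip IL-4 and anti-IFN-γ. If you need more cells, add IL-25 and TSLP together at 25 ng/mL each, since neither helps singly.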